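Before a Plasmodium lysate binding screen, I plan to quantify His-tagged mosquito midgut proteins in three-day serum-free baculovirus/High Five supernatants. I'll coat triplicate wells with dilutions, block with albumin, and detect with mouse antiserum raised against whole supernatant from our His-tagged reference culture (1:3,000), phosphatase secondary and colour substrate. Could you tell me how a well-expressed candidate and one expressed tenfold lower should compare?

The detail that matters is what your antiserum recognises. It was raised against whole supernatant, so it will contain antibodies to High Five proteins, baculovirus proteins such as GP64, and the reference protein. Few, if any, will recognise the weakly immunogenic His tag, which is all that an unrelated candidate shares with the reference protein.

After three days of infection, every supernatant will contain plenty of those host and viral proteins, and they will coat the wells alongside your candidate. Albumin blocking and a 1:3,000 dilution cannot remove this signal, because it is specific antibody binding. Subtracting an empty-virus control would leave mostly differences in infection and cell lysis.

Use a monoclonal anti-His antibody, with a purified tagged standard and an empty-virus supernatant control. Dilute samples and standards into matched background, since proteins compete for the plastic. A tenfold expression difference should then appear as roughly a tenfold difference in interpolated concentration.

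With your present antiserum, expect both candidates to give strong, similar dilution curves that reveal little about their expression.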